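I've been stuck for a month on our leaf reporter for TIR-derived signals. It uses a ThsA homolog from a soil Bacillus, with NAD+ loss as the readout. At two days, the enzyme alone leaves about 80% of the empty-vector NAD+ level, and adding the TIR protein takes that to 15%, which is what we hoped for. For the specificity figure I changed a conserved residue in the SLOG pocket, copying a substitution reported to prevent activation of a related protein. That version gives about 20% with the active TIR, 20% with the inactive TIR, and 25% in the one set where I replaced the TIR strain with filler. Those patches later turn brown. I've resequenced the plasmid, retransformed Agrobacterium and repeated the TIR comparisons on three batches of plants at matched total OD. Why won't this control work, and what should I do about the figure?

Your substitution has probably made ThsA autoactive. NAD+ falls just as far with inactive TIR or filler, so the mutant doesn't appear to need the TIR signal. The SLOG domain seems to restrain the NADase as well as sense the signal, so a pocket change that blocks one homolog can switch another on. The browning fits sustained NAD+ depletion.

The filler result is the key one and you have it only once, so repeat it on three batches. Compare wild type, the pocket mutant and the pocket mutant with its conserved SIR2 catalytic asparagine or histidine changed to alanine. Sample at 24 and 48 hours, before browning, and blot for protein.

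- If the double mutant accumulates and restores NAD+, the loss comes from ThsA catalysis, as I'd expect.
- If the pocket mutant is much more abundant than wild type, titrate its OD down, since you may be amplifying basal activity.
- If the double mutant still browns and loses NAD+, suspect toxicity and abandon that substitution.

For the figure, use wild-type ThsA with active versus inactive TIR, plus catalytically dead ThsA with active TIR. To show pocket dependence, screen three or four other substitutions without TIR first, since they may be autoactive too. Keep those that express like wild type and leave NAD+ near 80% or above, then test for lost activation. If none works, the other controls still support TIR-dependent activation.

Report the current mutant separately as apparently autoactive in leaves. It could instead be responding to a plant metabolite, which you could check by assaying purified protein with and without leaf extract. Before saying it ignores the TIR, retest at a lower ThsA OD, since 20% may be near your assay's floor.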